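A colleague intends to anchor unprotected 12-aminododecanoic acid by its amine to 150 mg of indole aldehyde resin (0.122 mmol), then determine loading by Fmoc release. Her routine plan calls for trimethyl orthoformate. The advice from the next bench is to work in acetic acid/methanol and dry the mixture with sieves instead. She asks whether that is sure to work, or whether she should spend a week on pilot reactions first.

Yes, it works for this case. The procedure is established for C4–C16 ω-amino acids on her resin at her scale. If she keeps orthoformate, she should expect only around a third as much loading, though the exact gap may vary with chain length. Acid can attack sieves and does protonate amines, but neither fact defeats this reaction. Dichloromethane or THF would leave much of her amino acid undissolved.

She should dissolve 2.43 mmol of it completely in 7.5 mL of glacial acetic acid and add that to the resin in 5 mL of anhydrous methanol with a full 5 g of 3 Å sieves. After 18 hours of horizontal shaking at 37 °C, she should pour off the bead suspension and reuse its supernatant to flush stragglers from the sieves.

Reduction takes 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol and 18 hours of stirring at room temperature. Hydrogen and possible HCN require a vented tube, a fume hood and cyanide waste collection. Methanol washes then clear the dust.

She should skip the pilot and go ahead with sieves.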